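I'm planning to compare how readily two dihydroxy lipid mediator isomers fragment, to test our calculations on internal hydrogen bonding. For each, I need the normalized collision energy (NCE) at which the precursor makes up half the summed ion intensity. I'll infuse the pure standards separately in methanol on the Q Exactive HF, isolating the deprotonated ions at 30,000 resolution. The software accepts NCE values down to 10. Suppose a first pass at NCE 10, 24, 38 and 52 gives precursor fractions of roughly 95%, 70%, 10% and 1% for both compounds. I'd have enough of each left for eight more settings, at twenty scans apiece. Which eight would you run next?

Your first pass would put both crossings between NCE 24 and 38. A straight line between 70% and 10% reaches half at about 28.7, and a logistic curve through the same points gives about 27.9. Near there, the precursor fraction should fall by roughly five percentage points per NCE unit. Since the isomers look alike on the coarse scan, any difference is probably small, and further points on the plateaus would tell you little.

Before concentrating the settings, it's worth considering whether NCE is a fair scale here. It adjusts the applied energy for mass and charge, a convenience designed largely around peptides, but your isomers share both, so equal settings mean equal laboratory collision energies. The software floor of 10 is also harmless, since the crossing lies well above it.

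The Orbitrap won't record fragments below its scan range, so the halfway point is an operational quantity and could be shifted if one isomer favours very small products. That limits how directly it reflects hydrogen bonding, but it doesn't move the settings needed to measure what you defined. The 5% fragmentation at NCE 10 is too little to obscure the transition, and 30,000 resolution is ample for pure standards. Twenty scans should average down short-term noise, while taking a ratio cancels much of the spray fluctuation. Those scans won't reveal slow drift, however, which makes one repeat worth more than an eighth distinct energy.

I would run 28, 24, 30, 27, 32, 26, 29 and 28 again, in that order, for both compounds, with the acquisition settings unchanged from the first pass. That should cover roughly 70% to 30% precursor, with most points near the crossing. Fit each compound's mean fractions from 24 to 32 with a logistic curve and read off the 50% value. Use the repeated 28, along with the return to 24, as your check on drift, and treat an isomer gap no larger than that variation as unresolved. I'm confident these settings will bracket both midpoints, though whether the two differ measurably remains open.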